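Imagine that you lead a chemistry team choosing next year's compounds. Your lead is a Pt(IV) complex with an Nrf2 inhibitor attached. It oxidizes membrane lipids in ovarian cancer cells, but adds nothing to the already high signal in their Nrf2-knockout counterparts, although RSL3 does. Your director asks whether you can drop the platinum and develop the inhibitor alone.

Most of us would start ordering inhibitor analogues, because the knockout seems to have identified the useful half. But remember that neither half is free until the cell reduces the complex, and Nrf2 helps supply the cell's reductants. You could discard an essential payload because of cells that barely released it. The high baseline fits that story too, and RSL3 tells you only that the signal can climb.

So first try cisplatin, the inhibitor and their combination beside the lead, at matched doses in both lines. If cisplatin works in the knockout, be suspicious. Then comes the deciding experiment. At several times, measure cellular platinum for uptake, and use LC-MS to follow intact complex and released inhibitor. Less release from equal uptake means activation is impaired. If both match, target dependence gains support.

Could you just assay glutathione? No, because protein cysteines can do the reducing. Labs get differing answers here, so test your own molecule. And if the inhibitor alone lowers Nrf2 targets without oxidizing lipids, tell your director that it may be a sensitizer that needs its platinum.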